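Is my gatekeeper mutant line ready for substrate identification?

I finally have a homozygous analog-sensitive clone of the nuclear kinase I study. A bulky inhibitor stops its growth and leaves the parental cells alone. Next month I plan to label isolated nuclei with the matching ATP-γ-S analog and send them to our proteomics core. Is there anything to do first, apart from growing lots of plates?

Put extra copies of the analog-sensitive kinase, with a tag, into that clone. Check by western that expression went up and by co-immunoprecipitation that the protein joins its activating partner.

Your growth assay shows that the enzyme can be blocked. It may still label too faintly to reveal even its best-known substrate. Supplying more can multiply the sites recovered, though support for this is limited, so run both versions on a thiophosphate blot with negative controls. Stay with your original clone if it gives strong, specific labeling and finds known targets.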